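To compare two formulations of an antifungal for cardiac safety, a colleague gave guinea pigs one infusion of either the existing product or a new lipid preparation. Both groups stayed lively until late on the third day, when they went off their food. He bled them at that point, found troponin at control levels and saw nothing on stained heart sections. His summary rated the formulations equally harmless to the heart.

The comparison cannot support that rating yet. Either formulation could have released troponin while the animals were lively, with blood levels recovering although the heart had not. Ordinary histology can overlook such damage. Repeat the comparison with both formulations and their vehicles sampled near 24 hours and again near 48, plus 6–8 hours if numbers permit. Experience across laboratories is mixed, with the rise sometimes ending after 36 hours and sometimes persisting at 48. Guinea pigs may differ again, so confirm the window in a small pilot before ranking the products.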